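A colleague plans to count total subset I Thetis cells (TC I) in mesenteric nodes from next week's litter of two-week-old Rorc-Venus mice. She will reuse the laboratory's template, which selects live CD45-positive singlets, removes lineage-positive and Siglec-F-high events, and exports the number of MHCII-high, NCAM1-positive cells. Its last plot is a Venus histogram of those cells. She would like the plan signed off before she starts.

The thing to check with these pups is whether a cell must be Venus-positive to be counted. Such a requirement discards about 40–50% of TC I in two-week mesenteric nodes, and RORγt-Cre fate mapping misses most of the same cells.

Her template imposes no such requirement. It counts the entire lineage-negative, MHCII-high, NCAM1-positive population, and the histogram merely describes cells already included. Reporter-negative TC I are therefore in her total. She should run the template unchanged and use the number it exports.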